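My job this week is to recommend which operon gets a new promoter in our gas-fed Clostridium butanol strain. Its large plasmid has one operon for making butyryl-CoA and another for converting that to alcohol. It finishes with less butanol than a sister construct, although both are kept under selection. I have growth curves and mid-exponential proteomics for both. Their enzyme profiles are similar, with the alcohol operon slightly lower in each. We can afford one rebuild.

Strengthening the alcohol operon on these numbers could spend our rebuild on the wrong problem. They describe growing cells, and similar strains can separate by stationary phase. Either operon, or the whole plasmid's expression, might fade despite the antibiotic.

Before ordering DNA, I will regrow both strains in triplicate with matched antibiotic and pH conditions. The essential harvest comes as each reaches its plateau, with gas available and density not yet falling. I will add an early exponential harvest if possible. After quantifying enzymes against peptide standards per microgram of soluble protein, I will sum each operon and divide its late abundance by its early abundance.

An operon that falls behind the sister strain's becomes my candidate for rebuilding, once I have excluded a deletion. If both ratios are well below one, I will check for plasmid loss before blaming a promoter. Evidence connecting late expression to output is sparse, and applying it to two plasmids is an extrapolation. I will judge the redesign by its final titer.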